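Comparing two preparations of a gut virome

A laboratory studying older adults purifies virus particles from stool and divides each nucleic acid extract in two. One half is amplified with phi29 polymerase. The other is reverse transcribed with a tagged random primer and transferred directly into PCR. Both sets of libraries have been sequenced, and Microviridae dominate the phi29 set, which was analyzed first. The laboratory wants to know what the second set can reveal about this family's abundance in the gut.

Reads in the second set arise from any molecule that acquires a tag at both ends. Reverse transcriptase can supply the first tag on DNA as well as RNA, and single-stranded DNA is open to priming without denaturation. Leftover primer can supply the second during PCR. Its maximum concentration is the original concentration multiplied by the transferred volume and divided by the PCR volume, so 5 µl at 3 µM in a 50 µl PCR gives 0.3 µM.

This untested mechanism may explain why direct sequence-independent single-primer amplification (SISPA) recovers Microviridae without separate second-strand synthesis. Expect a share similar to that after phi29, or somewhat higher. Experience differs among laboratories, so check by mapping both sets to the assemblies plus a gut virus catalog and comparing families within each donor.

It is tempting to read agreement as confirmation, but two methods that favor the same genomes can agree and both be wrong. To assess abundance, use quantitative PCR on unamplified extract, or unamplified libraries that capture single-stranded DNA. Standard unamplified libraries underrepresent it.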